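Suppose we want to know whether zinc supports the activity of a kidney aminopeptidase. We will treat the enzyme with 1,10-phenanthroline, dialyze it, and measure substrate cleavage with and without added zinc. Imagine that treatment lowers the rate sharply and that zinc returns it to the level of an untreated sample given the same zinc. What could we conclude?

Let B be the stripped rate, A the add-back rate and U the control rate. Stripping costs U − B and zinc returns A − B, so recovery is (A − B)/(U − B).

Recovery requires both a suitable metal and a reloadable enzyme, making zero ambiguous. The isolated ColT collagenase peptidase domain, for example, recovers with zinc plus calcium after overnight EDTA but not phenanthroline. Labs' results differ, so failed rescues call for checking both chelators.

Here A equals U, recovery is one, and both requirements are met. Conclude that zinc supports activity.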